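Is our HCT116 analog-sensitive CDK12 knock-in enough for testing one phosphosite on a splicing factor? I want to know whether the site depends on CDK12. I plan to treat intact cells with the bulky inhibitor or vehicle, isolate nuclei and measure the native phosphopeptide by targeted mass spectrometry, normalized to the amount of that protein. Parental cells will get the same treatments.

Yes, it is the right line. People need extra analog-sensitive CDK12 in these cells when they map substrates by feeding an ATP analog to isolated nuclei. In that reaction the endogenous kinase deposits too little label, and real targets are missed.

You also isolate nuclei, but you are measuring ordinary phosphate that was attached while the cells were alive. With no analog reaction, that difficulty cannot arise. Your question concerns dependence at normal kinase levels, and overexpression could change the answer.

Run biological replicates and keep phosphatase inhibitors in your buffers. A decrease in the treated knock-in, with none in treated parental cells, supports dependence on CDK12. To claim that the phosphorylation is direct, follow up with purified kinase. If the site holds steady, CDK13 may be compensating, so try THZ531, which blocks both enzymes. A decrease seen only with that drug could reflect either shared activity or CDK13 itself.

Go ahead with the cells you have and the comparison you describe.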